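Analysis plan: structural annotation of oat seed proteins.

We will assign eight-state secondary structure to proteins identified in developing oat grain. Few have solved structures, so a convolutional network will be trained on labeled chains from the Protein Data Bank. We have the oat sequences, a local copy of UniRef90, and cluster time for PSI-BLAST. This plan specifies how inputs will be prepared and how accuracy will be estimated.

We will retain the profiles from search rounds 1 and 2 and give both to the network. Keeping only the third, as is customary, can cost one or two percentage points, and further rounds tend to cost more. The likely reason is that they admit remote relatives with different local structure. Other groups' findings are mixed, so the plan includes its own check.

1. Every full-length training and oat sequence will be searched with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round`, and profiles written with `-out_ascii_pssm`. The last-round flag prevents the saved profile from lagging one round behind the hits.

2. The hit limit will be in the thousands, since the top few matches in a redundant database add little variety. The inclusion E-value will start at 0.001, purely by convention.

3. We will inspect several chains to confirm that two profiles appear. Where a search converges early, its first profile will fill both slots.

4. Each residue will receive both 20-column log-odds blocks, making 40 profile features, plus its one-hot encoding. We will avoid the percentage columns, which can lose a couple of points. We will also omit the sigmoid, which flattens strong scores, though its penalty is small and less certain.

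5. On validation chains, we will compare the stack with each round alone, including a third-round baseline, and compare raw with sigmoid scores. Several seeds and a bootstrap over chains will show whether small gaps exceed noise. If many chains have few hits, we will try appending round 3 on a subset. Otherwise, that extra block is unlikely to repay its computation.

6. The chosen model will be evaluated once, on chains below 25% identity to all training and validation chains. We will report that figure, because repeatedly consulted validation scores can run a few points high.

Moving to a small plant-only database or another architecture will require repeating step 5.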